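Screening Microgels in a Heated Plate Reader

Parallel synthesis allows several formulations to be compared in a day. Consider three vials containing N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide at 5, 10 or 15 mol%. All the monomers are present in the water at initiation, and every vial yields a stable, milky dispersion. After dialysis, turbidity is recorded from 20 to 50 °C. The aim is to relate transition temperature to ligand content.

Plotting these data against feed assumes that both monomers entered the particles. Yet a fast-reacting comonomer with hydrophobic groups near the backbone can shut VCL out. Lower feeds may give roughly double the intended content, while the highest may give nearly pure comonomer particles. These still scatter light but have no transition to fit.

Assay each product before fitting. Take a proton NMR spectrum of a dried sample of mass m, in grams, in deuterated chloroform with benzyl benzoate as standard. Divide the per-proton integral of an isolated pyrazole peak by that of the standard, and multiply by the moles of standard to obtain n. For comonomer molar mass M, and ignoring crosslinker, VCL moles are v = (m − nM)/139.2. Plot against n/(n + v), and assign no transition to VCL-free products.

To repair the series, use a long-spacer methacrylate. Alternatively, adding comonomer about three minutes after initiation lessens the enrichment. The pattern is established for few monomers, so each new one needs its own assay.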